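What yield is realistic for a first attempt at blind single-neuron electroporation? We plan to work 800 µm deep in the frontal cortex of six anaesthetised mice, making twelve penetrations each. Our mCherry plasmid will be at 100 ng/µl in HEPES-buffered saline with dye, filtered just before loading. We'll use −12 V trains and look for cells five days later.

Best answer: Clogging is what everyone warns about, but you are filtering and have dye to reveal it.

I'd think about the moment when the membrane becomes leaky. A medium counts as physiological only for a particular side of that membrane, and one copied from the outside may do harm on the inside. Your electrical feedback comes too early to register such harm.

With saline as that medium, your realistic yield is close to zero, even if all six surgeries seem to go beautifully. You would probably blame your hands. Disturbed sodium gradients may be responsible, but that hasn't been tested, and the failure is documented by just one laboratory in mouse cortex.

Load potassium gluconate internal solution instead. You need 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Quit advancing once resistance is up 8–10%. If you hear no spikes within two minutes, try evoking them with 2–5 ms pulses of 10–200 nA, and skip anything unresponsive. With those changes, budget for roughly a dozen labelled neurons across your six mice.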